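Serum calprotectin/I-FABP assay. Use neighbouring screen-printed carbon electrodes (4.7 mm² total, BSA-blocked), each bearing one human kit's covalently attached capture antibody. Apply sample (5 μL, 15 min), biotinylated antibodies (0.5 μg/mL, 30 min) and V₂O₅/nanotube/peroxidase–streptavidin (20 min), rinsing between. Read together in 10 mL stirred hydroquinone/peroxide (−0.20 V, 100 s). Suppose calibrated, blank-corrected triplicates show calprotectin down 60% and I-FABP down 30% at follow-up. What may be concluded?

Let's start with what these antibodies were made for: recognising human proteins in separate ELISA wells. Human serum supplies the right targets, and covalent attachment mainly changes the fraction of active antibody, which calibration absorbs. What we have given up is the wall between the assays.

Both electrodes generate benzoquinone, so could falling calprotectin drag its neighbour's reading down? If I-FABP were really unchanged, spillover would have to supply about half its initial signal for a 60% fall to produce a 30% fall, assuming linear responses. But benzoquinone forms directly on a surface that reduces it, and whatever escapes is stirred into 10 mL. As a rough estimate, escape equivalent to 1 μA for 100 seconds gives 0.5 nmol, or 50 nM, against micromolar levels or more at the originating surface. Some may pass directly over the neighbour, but hardly enough to supply half its current.

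We also rely on serum representing what circulated. Neutrophils release calprotectin during clotting, so long processing delays can raise it substantially. To explain this result, however, baseline handling would have to inflate it 2.5-fold relative to follow-up. Nothing suggests such a difference, and it would not explain the I-FABP decline.

With comparable collection, we can conclude that both serum concentrations fell, calprotectin to about 40% of baseline and I-FABP to about 70%. That is consistent with less neutrophilic inflammation and less enterocyte injury. Serum calprotectin does not locate the inflammation in the gut, and these changes alone establish neither their cause nor mucosal healing.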